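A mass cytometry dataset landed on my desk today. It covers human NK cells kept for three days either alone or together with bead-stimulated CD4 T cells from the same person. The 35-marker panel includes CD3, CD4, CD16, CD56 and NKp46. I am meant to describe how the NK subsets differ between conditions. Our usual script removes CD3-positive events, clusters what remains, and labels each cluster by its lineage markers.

First I will switch off the CD3 filter and select live single cells by CD56 together with NKp46 or CD16. NK cells can collect CD3 from activated T cells they touch, whichever instrument reads them, so the script probably deletes helped cells. Clusters with NK markers and dim CD3 or CD4 will stay, and I will remove only events as bright as that sample's T cells. CD4 transfer is inferred rather than shown, so I will check DNA signal and event length for doublets, and request prelabelled NK cells next time.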